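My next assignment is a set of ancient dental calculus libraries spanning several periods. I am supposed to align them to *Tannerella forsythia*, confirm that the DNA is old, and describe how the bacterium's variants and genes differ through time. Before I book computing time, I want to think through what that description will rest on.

It rests on species identity, which coverage and damage cannot establish. Other Tannerella map to this reference, including the widespread *Candidatus* Tannerella abscondita, whose assembled genomes lack prtH and forsylisin. That difference could easily look like evolution.

I will assemble genomes, cluster them with references across the genus at 95% average nucleotide identity, and check the clusters against a phylogeny. Then I will remap every sample with *Ca.* T. abscondita and *T. serpentiformis*-group genomes competing. Wherever many reads move and non-damage mismatches fall, I will separate the species before interpreting anything.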